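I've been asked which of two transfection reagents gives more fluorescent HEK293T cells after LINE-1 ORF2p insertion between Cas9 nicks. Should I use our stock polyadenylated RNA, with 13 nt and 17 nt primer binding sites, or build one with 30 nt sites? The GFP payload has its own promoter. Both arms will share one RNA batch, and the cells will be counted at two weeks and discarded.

Transient fluorescence might worry me, but two weeks of growth should dilute it away.

The stock design does leave a short match competing with a sequence that the enzyme prefers, which can shift the start of copying. ORF2p apparently primes on the poly(A) tail, and with 13 nt about half of first-strand junctions may be faulty. Moving to 30 nt improves them.

For that to mislead me, my answer would have to depend on the junction's sequence. It doesn't, because the self-contained cassette still expresses after such errors, and nobody will use these cells again. Longer sites would give a similar insertion rate anyway. I'll take the stock RNA, divide it between the two reagents, and compare the percentage of green cells across replicate transfections.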